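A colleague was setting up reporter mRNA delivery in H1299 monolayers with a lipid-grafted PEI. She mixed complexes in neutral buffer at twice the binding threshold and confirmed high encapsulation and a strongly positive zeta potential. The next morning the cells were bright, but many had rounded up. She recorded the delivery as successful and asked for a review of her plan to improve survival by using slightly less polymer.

Cutting polymer is the usual first response, but here it could make matters worse. Low ratios can aggregate even with full encapsulation and charge above +40 mV. Aggregates probably sediment onto cells, which would explain both brightness and damage. She should first measure diameter at her current ratio, then at double and quadruple it, keeping RNA constant. Any micron-sized preparation should be remade at pH 5.4 without changing its composition. Reduced size with better survival would point to aggregation, and more polymer may then be the gentler choice.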